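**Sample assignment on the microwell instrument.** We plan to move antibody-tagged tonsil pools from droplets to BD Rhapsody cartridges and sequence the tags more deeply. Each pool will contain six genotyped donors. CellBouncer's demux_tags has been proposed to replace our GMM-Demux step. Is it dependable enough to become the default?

1. Test before buying depth. GMM-Demux increasingly mistakes singlets for doublets in oversequenced CellPlex lung tumour pools, and might do so in microwells.
2. Run both programs on the same cells using 1%, 10%, 50% and 100% of tag reads. Doublets that keep climbing under only one expose overcalling.
3. Verify demux_tags against genotypes. It is among the most accurate callers across depths, but a new platform warrants confirmation.
4. Make it the default if it catches mixed-donor wells and leaves few cells unassigned, adding reads only where assignments are still gaining.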